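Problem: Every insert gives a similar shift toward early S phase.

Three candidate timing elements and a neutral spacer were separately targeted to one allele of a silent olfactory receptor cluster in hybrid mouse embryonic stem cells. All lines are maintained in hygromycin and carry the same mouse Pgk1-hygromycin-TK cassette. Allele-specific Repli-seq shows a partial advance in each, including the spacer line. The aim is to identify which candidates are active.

Likely cause: The shared marker is moving the domain. Although often considered mild, mouse PGK can advance late replication with a transcript of only about 2 kb. Simply subtracting the spacer's shift is unreliable, because the marker may also mask a real effect.

Remedy: Excise the cassette, or rebuild it with human PGK and confirm the species by sequencing. Human PGK supports hygromycin selection and usually leaves timing alone. Keep its transcript short, terminated and directed away from long genes, since it too can advance timing through a long transcription unit.

Verification: The two promoters have been directly compared at only one locus, so place the new cassette alone at your site. With biological replicates, determine allelic log2(early/late) per 50 kb. The shift equals the edited-minus-homolog difference less that difference in the parent. Examine single bins and the domain mean. The control should remain within replicate scatter, preferably by multi-fraction Repli-seq for so late a region.

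Finally, check control and candidate lines for readthrough using allele-resolved nascent RNA sequencing. Where a candidate boosts transcription, remove the marker before calling its timing effect independent.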